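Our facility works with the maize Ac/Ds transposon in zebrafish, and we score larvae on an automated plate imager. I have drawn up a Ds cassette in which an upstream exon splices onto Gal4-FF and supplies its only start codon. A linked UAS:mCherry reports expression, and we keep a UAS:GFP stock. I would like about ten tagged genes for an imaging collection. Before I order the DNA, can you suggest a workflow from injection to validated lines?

Order the cassette with Gal4-VP16, and treat Gal4-FF as an optional challenger. Changing the transposon or camera does not change how much activator a trapped gene makes. A weak activator, supplied at endogenous levels and attached to another protein, probably cannot drive a detectable signal from most insertions. A modest screen can then come up empty. The usual reason for choosing FF is toxicity, yet even bright VP16 fusion lines have appeared healthy. Support for this choice is limited to one backbone, which makes your own pilot important.

First, deliver each construct with and without Ac transposase mRNA. Start at about 25 pg of plasmid and 25 pg of mRNA, adjusting for your system equally across constructs.

Second, turn off automatic exposure and image scaling, since both can disguise a faint construct. Put all groups on one plate at three days. Look for darkness without transposase, fluorescent cells in nearly every larva with it, and strong or broad signal in 20–30%. If FF looks fainter than VP16, redesign instead of raising more fish.

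Third, grow up the brightest 20–30% carrying the successful construct. For VP16, provisionally use founders to screen = lines wanted ÷ 0.15, or about 70 for your collection. Replace that rate with your own as Ds crosses accumulate.

Fourth, mate founders straight to UAS:GFP fish. Keep offspring that are both red and green. Red alone points to an enhancer acting on the cassette's reporter.

Fifth, use 5′ RACE or inverse PCR to find each gene, and verify that an in-frame fusion segregates with the signal. Quantify normal transcript in homozygotes before calling any allele a null.

Finally, recheck dimming stocks with the green tester, since reporter silencing can hide working Gal4. Your collection will probably lack proteins with signal peptides.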